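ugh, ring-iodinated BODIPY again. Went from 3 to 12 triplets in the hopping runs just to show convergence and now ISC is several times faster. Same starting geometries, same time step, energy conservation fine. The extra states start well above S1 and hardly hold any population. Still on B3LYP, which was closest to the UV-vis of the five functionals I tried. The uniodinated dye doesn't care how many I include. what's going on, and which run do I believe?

Believe neither yet. My bet is that the extra triplets include iodine lone-pair (n,π*) states, which would explain why the uniodinated dye doesn't care. Their spin-orbit coupling to the low ππ* states can reach hundreds of cm⁻¹ or more, while those couple to each other by only a few.

1. They lend coupling to lower states through mixing, which needs almost no population. So three triplets is probably too few.
2. They are charge-transfer states, which B3LYP can put over 1 eV too low while matching the UV-vis. Mixing scales roughly as (coupling/gap)², so the 12-triplet run may be too fast, though only a rerun will tell.
3. C–I σ* states can plunge as the bond stretches, then drain too fast to accumulate population.
4. The denser manifold may cause state-tracking or phase errors, even with good energy conservation. Use local diabatization with phase and decoherence corrections, and check that halving the step leaves the rate unchanged.

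Start with about ten singlets and ten triplets from ADC(2) at the ground-state geometry, adding roots until the (n,π*) and σ* states appear. Match states by orbital character, and compare gaps and couplings with B3LYP, M06-2X and Tamm-Dancoff BHLYP or CAM-B3LYP. Then compare the functionals at about 20 geometries where singlet population transfers.

Rerun with one that places the iodine states well, even if S1 comes out 0.4 eV high, and keep B3LYP for the spectrum. Include those states in both spin manifolds and confirm with 16 to 20 triplets, bootstrapping the error bars, since a few hops can mislead severalfold.

If reruns are too expensive, use golden-rule rates with Herzberg-Teller terms and benchmarked gaps.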